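A ceiling lamp in an MRI room can be completely dark and still add radio noise to a deuterium scan, probably because its driver remains powered. Comparing lights on with lights off misses noise common to both, however often the comparison is repeated. The proper reference has the breaker open.

Cell biologists meet something similar when they treat fibroblasts carrying large T protein as free of p53, which coordinates responses to DNA damage. Heavy, prolonged damage can still turn on its targets, probably by rousing protein that was only held down. In both cases, "off" conceals a working remainder.

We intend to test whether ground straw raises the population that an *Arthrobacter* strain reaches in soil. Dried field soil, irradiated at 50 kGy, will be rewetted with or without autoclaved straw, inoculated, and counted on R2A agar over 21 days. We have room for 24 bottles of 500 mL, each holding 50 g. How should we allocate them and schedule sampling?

Twelve inoculated bottles per treatment would resemble repeating the lights-on, lights-off test, since neither group reveals the background. Irradiation stands where the switch and large T stood, and rewetting is the strong stimulus. This background can also multiply, perhaps faster with straw, so we could report a benefit that belongs to other organisms. Each treatment needs its own blanks.

Even 50 kGy does not guarantee sterility, because *Deinococcus* can persist in dried soil. Budget space and time to exclude regrowth.

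1. Beforehand, incubate rewetted samples and plate at intervals, allowing at least another week to read the plates.
2. If colonies appear, autoclave all bottles of moist soil at 123°C for 20 minutes, within a few days of inoculation, and retest.
3. Assign, say, eight inoculated and four uninoculated bottles per treatment.
4. Plate all on days 0, 3, 7, 14 and 21, recording the detection limit.
5. Confirm colony types by strain-specific PCR before comparing treatments.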